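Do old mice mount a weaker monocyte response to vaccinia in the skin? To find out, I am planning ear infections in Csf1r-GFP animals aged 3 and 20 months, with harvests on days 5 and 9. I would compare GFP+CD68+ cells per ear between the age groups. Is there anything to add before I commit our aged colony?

Add Ly6G (clone 1A8) and Ly6C. In ears infected with at least one vaccinia strain, Ly6G+ cells show both GFP and CD68 on day 5, and after day 7 they outnumber every other GFP+ population. An age difference in your gate could therefore come from those cells even if monocytes were unchanged. Split the live CD11b+ singlets, after excluding CD19+, CD90+ and NK1.1+ cells, by the two added markers. Give Ly6C+Ly6G+ cells their own graph under that name, and test your ageing hypothesis on the Ly6C+Ly6G- counts.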